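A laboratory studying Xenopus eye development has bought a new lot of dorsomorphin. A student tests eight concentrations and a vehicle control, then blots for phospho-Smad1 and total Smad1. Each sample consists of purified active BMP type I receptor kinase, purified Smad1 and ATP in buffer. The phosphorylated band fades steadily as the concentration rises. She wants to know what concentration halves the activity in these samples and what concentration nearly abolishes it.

Start with what could contribute to the result. In living animal caps, BMP inhibitors can also suppress Activin/Nodal–Smad2. Truncated type II receptor can do so at only partial BMP blockade, and the double block promotes retina. There, both phospho-Smads must be measured, Smad2 limits the dose, and a selective dose may not exist. These tubes contain one kinase and one protein substrate, with no second pathway to inhibit, so ordinary titration is right.

Early in the reaction, product accumulates in proportion to kinase activity. An unsaturated band is proportional to product. After background subtraction, remaining activity is therefore A = (treated phospho-Smad1/total Smad1)/(vehicle phospho-Smad1/total Smad1).

Keep ATP and reaction time fixed, and fit replicates to A = 1/[1 + (c/IC50)^h], where c is concentration and h is the slope. The IC50 halves activity. If h is near one, nine times that concentration removes about 90%.

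Cellular findings differ between groups, so check both pathways before any use in tissue. Retinal protocols outside caps also need testing with and without Activin/Nodal inhibition, as sustained dual blockade can reduce eye-field transcripts in adherent human embryonic stem cells.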